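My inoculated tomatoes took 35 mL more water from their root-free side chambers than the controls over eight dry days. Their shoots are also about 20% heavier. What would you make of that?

It suggests hyphal transport, but about 4 mL a day could also come from having bigger plants. If it exceeds your pot-to-pot variation, I would check these in order:

1. Larger plants dry their soil faster, drawing more water through the mesh. This is my first suspect unless you have an air gap. Plot chamber loss against shoot mass and see whether inoculated plants lose more at the same size.
2. Hyphae carried the water. Look for them crossing the barrier. Drying loam can lose contact with mesh, so they may only restore flow that undivided soil would allow. Test your soil by drying fungus-free cores with and without mesh, with tensiometers on either side, and compare both treatments with those baselines.
3. Roots got through, so inspect the seams and exclude breached chambers.

Next time, use a 2 to 3 mm air gap and sever the hyphae in half the inoculated pots just before drying. Divide the intact-minus-severed difference by total transpiration to estimate the fungal share, which applies only to that apparatus.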